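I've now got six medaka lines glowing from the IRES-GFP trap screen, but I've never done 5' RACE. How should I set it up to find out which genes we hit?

I'd use a template-switching RACE kit with nested PCR, since it has few steps and needs little RNA. For each line, pool 20 to 30 positive embryos at their brightest stage and homogenise thoroughly in TRIzol, making sure the tough chorions break. Check for sharp ribosomal bands, and prepare wild-type RNA as a negative control.

Design three antisense primers within GFP: one for reverse transcription about 200 to 300 bases from the start codon, an outer PCR primer at 120 to 180, and an inner one at 50 to 100. Avoid stretches shared with any other fluorescent marker in your fish. Every transcript that makes GFP retains these sites, whereas splicing to a cryptic acceptor can remove the linker and IRES even in a glowing line. Make the PCR primers 23 to 28 bases long, with melting temperatures around 68 to 70 °C.

Reverse transcribe 1 µg of RNA, typically for 90 minutes at 42 °C. Run about 30 cycles of touchdown PCR with the outer and adapter primers, allowing three minutes for extension. Dilute 1:50, then run 20 cycles with the nested pair. Try your brightest line first, alongside a housekeeping gene RACE and a no-RT control.

Gel-purify bands absent from wild type, including unexpectedly short ones, clone them, and sequence about eight colonies each. Read upstream from GFP until the sequence stops matching the cassette. A real hit has exon sequence joined at your splice acceptor or just after another AG in the cassette. Trim off the cassette bases and search the rest against the medaka genome in Ensembl, then confirm by ordinary RT-PCR on positive and negative siblings. Two different genes from one line usually mean two insertions, so outcross and see which follows the GFP.

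If a line gives nothing, try hotter reverse transcription if your kit permits, in case the enzyme is stalling in the structured IRES. For weak expressers, or exon tags too short to map, splinkerette or inverse PCR on fin DNA is the better route, and also gives you the sequence for a genotyping assay.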